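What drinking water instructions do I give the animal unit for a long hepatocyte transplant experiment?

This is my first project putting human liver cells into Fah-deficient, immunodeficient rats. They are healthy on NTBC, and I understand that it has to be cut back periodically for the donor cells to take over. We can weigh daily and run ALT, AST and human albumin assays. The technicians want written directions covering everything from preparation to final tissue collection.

Accepted answer: Hand them a calendar with every water change already dated. It is tempting to write "restore NTBC when weight drops," but a rat's liver can be failing while its weight says little. Even partial dosing becomes lethal within weeks if left uninterrupted, so each injury period needs a preset end.

The directions should read like this.

1. Supply 5 mg/L NTBC as the maintenance water.
2. Inject retrorsine (30 mg/kg, intraperitoneal) two weeks ahead of surgery, so that host hepatocytes cannot regrow in competition with the graft.
3. One week ahead, change to 0.2 mg/L for seven days, then return to 5 mg/L for four.
4. Transplant 2.5 million cells by the portal vein as that first low-dose week ends.
5. Continue the same seven-and-four pattern throughout, including weekends and holidays. Two extra injury days per cycle can cost around half your rats.
6. Rescue early or apply humane endpoints if weight or condition demands it. A thriving animal still gets its full dose on time.
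7. Sample serum for human albumin along the way. At necropsy, stain entire sections from three lobes for a human marker and calculate the positive fraction.

Before printing the dates, test the cycle in a few ungrafted rats from your colony. Settle the concentration first, looking for marked injury with longer survival than withdrawal allows. Around 0.05 mg/L gives essentially no protection, while 0.5 mg/L injures only mildly. Next, use survival, enzymes and fibrosis to select the longest phase they can withstand repeatedly. Finally, look for Ki67 in roughly 3% of hepatocytes during cycling, and for its suppression after retrorsine.

That pilot matters because the regimen has little evidence behind it, and nobody can yet say from that evidence how much timing alone contributes. Budget for some poor grafts, and don't count on nearly complete humanization by six months.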